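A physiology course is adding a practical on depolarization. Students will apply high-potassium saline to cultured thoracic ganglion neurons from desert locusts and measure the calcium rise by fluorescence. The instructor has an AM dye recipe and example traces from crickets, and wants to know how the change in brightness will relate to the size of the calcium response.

Let resting brightness after background subtraction be F₀ = C + S, where C comes from cytosolic dye and S from dye in compartments. If calcium multiplies the cytosolic signal by 1 + g, then F = C(1 + g) + S, and ΔF/F = gC/(C + S).

Thus, if half the resting light comes from trapped dye, the apparent response halves. Extrusion shrinks C further, until noise dominates. Flattening the baseline cannot replace that signal.

Cultured migratory locust neurons rapidly do both things to several common AM dyes. The evidence is qualitative and may not extend to desert locusts, but it is reason to test the cricket recipe.

To keep C large, try Cal-520 AM first. Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, and load at 8 µM for 90 minutes at 30 °C. Then force g high with the ionophore calcimycin at 5 µM, treating different dishes early and late. Strong, similar responses with diffuse fluorescence support using it in this preparation. Otherwise, change the loading, shorten the practical or inject the dye.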